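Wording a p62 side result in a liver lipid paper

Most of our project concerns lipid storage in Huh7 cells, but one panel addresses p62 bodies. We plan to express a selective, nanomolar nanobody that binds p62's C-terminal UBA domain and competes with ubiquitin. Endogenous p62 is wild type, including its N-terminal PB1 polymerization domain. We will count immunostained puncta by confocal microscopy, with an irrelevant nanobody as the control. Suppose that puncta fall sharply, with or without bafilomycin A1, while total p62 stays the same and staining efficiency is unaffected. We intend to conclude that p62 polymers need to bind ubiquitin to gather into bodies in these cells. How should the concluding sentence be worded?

I first need to know whether fewer puncta really means fewer bodies. A nanobody could mask the epitope used for staining, but staining efficiency is unaffected. Loss of the protein is excluded by unchanged total p62, and the same fall under bafilomycin argues against faster lysosomal clearance. The irrelevant nanobody covers the general burden of expression. I am comfortable that p62 has been redistributed.

The intended sentence goes further, though. It says that polymers are still present and fail to gather specifically because they cannot bind ubiquitin. That is plausible, since ubiquitin chains can crosslink p62 polymers into condensates. But my only evidence for surviving polymers is a wild-type PB1 domain, which tells me that p62 has the sequence to polymerize, without showing that it does so with a nanobody attached. Confocal imaging cannot distinguish dispersed polymers from small oligomers or monomers.

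Could a binder at the opposite end of the protein really matter? The domains are far apart in sequence, but polymerization packs many copies together, and a nanomolar binder could load each with a protein larger than the UBA domain itself. That might shorten polymers or obstruct their packing. The UBA domain also dimerizes, using a surface that overlaps its ubiquitin-binding region, so a competitor could alter p62 self-association directly. Selectivity does not help with these effects because they are on target, and the irrelevant nanobody cannot reproduce them. Either could give exactly the predicted images. For a side panel in a lipid paper, I can handle that through wording without starting a polymer study.

I will write: “A ubiquitin-competing nanobody against the p62 UBA domain markedly reduced p62 bodies in Huh7 cells, consistent with a role for ubiquitin binding in their assembly, although effects on p62 polymerization or packing were not excluded.” I am confident in that statement. Disrupted self-association is only a risk, but enough to keep me from claiming that intact polymers require ubiquitin binding.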